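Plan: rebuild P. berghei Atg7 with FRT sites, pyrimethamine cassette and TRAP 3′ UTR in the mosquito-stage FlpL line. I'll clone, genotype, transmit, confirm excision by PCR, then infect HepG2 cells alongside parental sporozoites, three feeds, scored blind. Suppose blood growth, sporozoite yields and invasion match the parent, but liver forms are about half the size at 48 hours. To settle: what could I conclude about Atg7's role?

The design leaves Atg7 available during blood growth and excises the flanked sequence in the mosquito. Normal sporozoite yields and invasion then argue against smaller liver forms being a consequence of generally unfit parasites.

One concern is that the rebuilt locus, particularly the TRAP 3′ UTR, alters expression independently of excision. Normal blood growth and transmission make a major general defect unlikely, and a liver-specific loss of expression would still implicate Atg7. An effect on a neighbouring gene would change the interpretation, but it would have to spare every earlier stage while halving liver-form size. That is less likely, and complementation would test it. Using the FlpL parent already controls for the recombinase.

Another concern is residual Atg7. An excision band does not show that every parasite recombined, protein can carry over from earlier stages, and removing only a 3′ UTR can leave some expression. These effects are plausible, but they would weaken the phenotype and would not create it. Quantifying the unexcised locus would help show whether the halving understates the requirement.

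The supported conclusion is that parasite Atg7 is needed for normal liver-stage growth after invasion in HepG2 cells. The result does not show that it is dispensable in blood, where the gene remained intact, or in sporozoites, which may retain protein. Nor does size alone establish an autophagy defect or a complete developmental block. Atg8 lipidation and apicoplast morphology would address mechanism, while merosome formation and time to blood infection in mice would distinguish delay from arrest.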